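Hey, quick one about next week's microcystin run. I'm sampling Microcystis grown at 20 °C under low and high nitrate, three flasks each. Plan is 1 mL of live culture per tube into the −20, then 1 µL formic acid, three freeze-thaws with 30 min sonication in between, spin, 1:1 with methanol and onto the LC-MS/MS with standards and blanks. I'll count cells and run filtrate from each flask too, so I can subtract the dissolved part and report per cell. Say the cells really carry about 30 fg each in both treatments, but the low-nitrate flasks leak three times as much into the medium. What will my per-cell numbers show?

The whole-culture tube contains both cellular and dissolved microcystin, while the filtrate contains only the dissolved part, so leakage should cancel. As an illustration, a million cells per mL at 30 fg each gives 30 ng/mL in cells. If the medium holds 3 ng/mL at high nitrate and 9 at low nitrate, the totals are 33 and 39, and subtraction returns 30 in both. Precision would only suffer badly if the dissolved pool dwarfed the cellular one.

I do wonder whether live cells could make or destroy microcystin while freezing. A 1 mL tube should chill within minutes and freeze within roughly an hour, in the dark. Production runs on about the timescale of growth, with doubling taking days at 20 °C, so I'd expect a change of around a percent at most. Microcystin is stable, Microcystis isn't known to degrade it rapidly, and cold followed by acid will suppress any accompanying bacteria. That is too small to matter.

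My other question is whether the two measurements have equal recovery. Three freeze-thaws with sonication should release most of the free microcystin, but some can stay on debris or plastic because the methanol goes in after the spin. A modest loss would lower both treatments similarly. To mimic a treatment effect, the mismatch between total and filtrate would have to be large, or the dissolved pool substantial. I'd filter gently and give the filtrate the same acid and methanol, with a spiked sample to check recovery.

Your corrected numbers should come out at about 30 fg per cell in both treatments, perhaps slightly lower from extraction losses. Remember the twofold methanol dilution, and use each flask's own filtrate and count. The extra leakage will appear in the low-nitrate filtrates and uncorrected totals per cell, and will drop out on subtraction.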